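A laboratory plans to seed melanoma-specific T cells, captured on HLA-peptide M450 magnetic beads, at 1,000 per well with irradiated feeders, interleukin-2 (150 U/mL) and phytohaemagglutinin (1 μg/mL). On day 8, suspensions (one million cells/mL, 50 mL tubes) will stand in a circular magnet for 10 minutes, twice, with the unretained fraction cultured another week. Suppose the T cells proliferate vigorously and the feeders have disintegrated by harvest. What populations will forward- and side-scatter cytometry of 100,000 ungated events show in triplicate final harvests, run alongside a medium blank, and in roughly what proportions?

All three harvests should show one dominant population of viable T cells, spreading from small lymphocytes to larger blasts, plus a smaller tail of dead cells and debris at low forward scatter. As a rough estimate, viable cells will make up 80–95% of events and dead cells and debris 5–20%, depending on culture health and the acquisition threshold. There should be no distinct feeder or bead population, and the medium blank should give very few events over the same acquisition time.

The T cells dominate because they are the only cells multiplying. The irradiated feeders cannot divide, and their remnants are diluted by feeding and splitting.

Could the sorting beads persist into the harvest? At 4.5 μm, they would appear as a tight cluster with lower forward scatter than the blasts and high side scatter, but the numbers are against it. Assuming a few beads per seeded cell, each well starts with several thousand, and expansion of roughly a thousandfold reduces that to a few per thousand cells. Beads are also shed as the cells divide, and the magnet retains both free beads and cells still carrying them. Even if each pass removed only 90%, two would leave a few beads per 100,000 cells, and capture is likely to be better than that. Residual beads should therefore contribute between zero and a handful of events, too few to alter the proportions.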